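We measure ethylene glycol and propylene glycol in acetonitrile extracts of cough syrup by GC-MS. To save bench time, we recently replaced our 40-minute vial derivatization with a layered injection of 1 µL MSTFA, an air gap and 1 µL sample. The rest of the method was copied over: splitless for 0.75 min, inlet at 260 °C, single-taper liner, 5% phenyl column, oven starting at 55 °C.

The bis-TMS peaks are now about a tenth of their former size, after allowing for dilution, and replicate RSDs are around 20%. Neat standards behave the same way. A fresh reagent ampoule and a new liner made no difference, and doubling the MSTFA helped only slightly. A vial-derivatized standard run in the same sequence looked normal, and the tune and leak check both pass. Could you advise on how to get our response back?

The glycols are most likely reacting incompletely because the inlet is too hot. MSTFA boils near 130 °C and probably leaves a 260 °C liner before silylating both hydroxyls. Mono-TMS or free glycol peaks in a full scan would confirm incomplete reaction. Try these in order:

- Lower the inlet to 100 °C. This doesn't help on every system, so compare replicate areas from 80 to 160 °C. Run blanks, since cool inlets collect residue.
- If your inlet is programmable, inject at about 60 °C, then ramp at 2 °C/s to 260 °C, extending the splitless time to 2 minutes to cover transfer.
- Use a liner with deactivated wool, so both layers evaporate together on a surface.
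- Switch to MSTFA with 1% TMCS and sandwich the sample between reagent plugs, checking that the vapor fits the liner.

Conversion may remain partial. If response is still too low, have the autosampler derivatize in vials during the preceding run, which still saves bench time. Either way, add deuterated glycols and recheck with spiked syrup, whose water and sugars consume reagent.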